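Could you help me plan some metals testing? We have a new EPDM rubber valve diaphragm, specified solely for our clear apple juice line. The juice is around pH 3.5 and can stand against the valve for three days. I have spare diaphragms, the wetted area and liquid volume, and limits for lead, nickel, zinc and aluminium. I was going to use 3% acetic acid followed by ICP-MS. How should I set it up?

Your choice of liquid is right. Elastomers also need testing in 50% ethanol when they may meet dairy or alcoholic products, because acid can greatly understate lead or nickel release in that liquid. Your diaphragm touches only an acidic, aqueous juice, so go ahead with acid alone.

Put replicate pieces into individual polypropylene tubes with 2 mL of 3% acetic acid per cm², counting the cut faces. Because contact lasts longer than a day, incubate for ten days at 40 °C. Take acid blanks through the whole process and use them to set quantification limits.

Add ruthenium to the recovered liquid as an internal standard, make a tenfold dilution in 3.5% nitric acid, and run the ICP-MS. Correct for dilution, using the standard to allow for volume errors.

To estimate concentrations in service, multiply each result by the valve's area-to-volume ratio and divide by the test ratio of 0.5 cm² per mL. Compare these with your limits, repeat anything close, and state that the conclusion covers acidic, aqueous foods.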